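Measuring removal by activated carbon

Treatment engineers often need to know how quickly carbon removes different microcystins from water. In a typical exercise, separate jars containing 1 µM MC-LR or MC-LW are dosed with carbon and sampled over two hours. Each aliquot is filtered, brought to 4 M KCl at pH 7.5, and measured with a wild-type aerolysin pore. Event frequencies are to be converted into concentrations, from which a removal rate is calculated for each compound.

Dilute each aliquot so that the chamber contains no more than about 50 nM MC-LR or 25 nM MC-LW, and record at 160 mV. For the starting samples, this requires at least twentyfold and fortyfold dilution, respectively, in recording electrolyte.

Direct measurement fails because aerolysin combines efficient capture with long residence. Surplus peptide produces blockades with two levels, which frequently leave the pore obstructed. MC-LW also departs slowly at 100 mV. The most concentrated aliquots may therefore yield few countable events, making removal appear slow or even absent.

Examine every trace for single-level events that recover fully. Where steps or sticking persist, dilute again and verify the voltage. The upper working limits are not well established, so check that a further twofold dilution roughly halves the frequency.

Fit the inter-event times to an exponential with time constant τ, giving frequency f = 1/τ. Compare f with blanks and with that congener's calibration under identical conditions, then multiply the concentration by the total dilution factor. Only these corrected values belong in the kinetic fit.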